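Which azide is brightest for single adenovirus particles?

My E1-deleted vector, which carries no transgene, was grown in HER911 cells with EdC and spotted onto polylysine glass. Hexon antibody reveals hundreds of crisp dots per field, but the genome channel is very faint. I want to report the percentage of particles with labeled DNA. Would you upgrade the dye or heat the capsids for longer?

Neither is likely to help, because those genomes probably contain almost no EdC. The analog fails to label viral DNA usefully in HER911 and HEK293 cells, although replication continues.

Relabel with 5-vinyl-2′-deoxyuridine at 50 µM, from hour 4 until harvest, after a small trial on coverslips. Incubate fixed, quenched particles in fresh 50 µM acridine orange–6-methyl-tetrazine in PBS (4 hours, 37°C), skipping heat opening. You need this intercalating probe because standard tetrazines miss the label. Report the percentage of hexon dots above a threshold set with unlabeled particles stained the same way.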